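Lysosomal ChR2 acidifies lysosomes while V-ATPase is active

When you want to raise lysosomal pH with light, the proton-conducting channel ChR2 seems the natural way to let acid out. In HEK293T cells, it does the opposite. Activating lysosome-targeted ChR2 at 488 nm lowers lysosomal pH within about one to three minutes.

This acidification requires a working V-ATPase. After pretreatment with 1 µM bafilomycin A1, pH rises during illumination instead, although that rise could reflect the drug's continuing action rather than proton leak through ChR2. ChR2 also depolarises the lysosomal membrane. One possible but unproven explanation for the acidification is that this voltage change speeds the pump enough to outweigh the leak.

To raise pH without inhibitors, the lysosome-targeted chloride pump NpHR3.0 works. Coexpress the mCherry-tagged pump with lysosomal pHluorin, stimulate at 594 nm and image at 488 nm. pHluorin brightens progressively over one to three minutes as pH rises. How NpHR3.0 produces this rise is unknown.

ChR2 works when you want to acidify. Read it with pHrodo Red dextran, because the light that excites pHluorin also opens the channel. Load 10 µg/ml for six hours at 37°C and chase for one hour. Unlike pHluorin, pHrodo brightens as pH falls. The lysosome-targeted proton pump ArchT moves pH in the expected direction: after two hours in 1 µM bafilomycin, activating it at 594 nm lowers pH within about a minute. Its pH effect in untreated lysosomes isn't established.

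Over longer periods, six hours of pulsed light reduces DQ-BSA degradation with NpHR3.0 and increases it with ChR2 or ArchT. With each opsin, cathepsin B and L activities move in opposite directions, so don't treat either as a stand-in for pH. All three opsins also alter lysosomal voltage and calcium, and ChR2 inhibits mTOR and induces autophagy, so don't attribute downstream effects to pH alone. Cells remain viable through six hours of 589 nm light in 80 ms pulses at 5 Hz and 2.15 mW/cm².

These pH directions hold for the first few minutes of light in HEK293T cells. Don't assume they carry over to hours of stimulation, other cell types, animals, other proton-conducting channels or a partly impaired V-ATPase.

In your own system, image opsin-expressing cells beside identically illuminated tag-only cells for three minutes, and confirm the pH direction before interpreting downstream responses. If you use bafilomycin, treat the tag-only cells too. When the goal is to raise lysosomal pH with V-ATPase still running, start with NpHR3.0 rather than ChR2.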